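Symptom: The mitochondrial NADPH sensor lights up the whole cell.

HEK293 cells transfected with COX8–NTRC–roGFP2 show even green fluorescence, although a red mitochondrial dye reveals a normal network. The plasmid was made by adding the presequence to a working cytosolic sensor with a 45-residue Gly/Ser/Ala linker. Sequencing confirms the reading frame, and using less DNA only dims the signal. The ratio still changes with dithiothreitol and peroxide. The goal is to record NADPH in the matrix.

Likely cause: The linker between NTRC and roGFP2 is interfering with targeting. A 45-residue linker can perform perfectly in the test tube and cytosol yet keep the fusion from accumulating in mitochondria. It is tempting to blame the presequence, but ordinary COX8 is sufficient once the linker is shorter.

Remedy:

1. Reduce the Gly/Ser/Ala linker to 30 residues, which leaves the NADPH response essentially unchanged. Keep the order as presequence, NTRC with both catalytic domains, linker and roGFP2. Do this before investing in stronger presequences or new linker compositions, neither of which is an established fix.
2. Transfect the new and original plasmids side by side, so that the linker is the only difference.
3. Overlay each green image on the mitochondrial marker. Persistent diffuse signal means that targeting is still at fault. If the signal disappears, check expression and degradation too. Use protease protection if you must prove that the protein is in the matrix.
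4. Verify that the localized variant senses NADPH. Assay the purified dimer, as the monomer is unresponsive, and perturb NADPH supply in cells. The dithiothreitol and peroxide responses you already have are no proof, because roGFP2 gives them even when NTRC is inactive.
5. Build the inactive control on the successful linker by mutating all four NTRC active-site cysteines to serines.
6. Set the limits of the 405/488 nm excitation ratio by complete reduction and oxidation inside mitochondria. Follow untreated cells for the same duration, since the signal can creep toward oxidation in nutrient-poor imaging buffer.

Limits: The evidence is qualitative and comes from one sensor with two linkers, although the same behavior applies in chloroplasts. The mechanism is unknown, and exact sequence may matter as well as length. Treat 30 residues as a starting point. For another sensor, try two or three lengths, because too short a linker could hinder contact between the domains.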